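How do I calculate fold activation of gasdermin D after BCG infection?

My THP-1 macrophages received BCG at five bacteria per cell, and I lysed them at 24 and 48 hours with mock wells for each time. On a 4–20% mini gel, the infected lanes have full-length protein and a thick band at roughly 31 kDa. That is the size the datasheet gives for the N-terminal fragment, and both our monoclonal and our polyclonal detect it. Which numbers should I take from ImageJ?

Hold off on ImageJ until you have a gel with a positive control on it. In mycobacteria-infected THP-1 cells, a thick band there can be two merged fragments, only one of which runs with the pore-forming form. Both fit the datasheet size, and both can react with your two antibodies. The evidence comes from this cell line alone and is sparse, but checking is easy.

Prime spare differentiated cells with LPS at 100 ng/mL for four hours, add nigericin at 20 µM for half an hour, and lyse them. Run this next to your mock and BCG samples on 12% Bis-Tris, at 20 µg each, until bands 1–2 kDa apart can separate. Take a light exposure.

Box only the band that travels with the control fragment. If you cannot judge the alignment, mix control and sample in one lane and see which band strengthens.

Fold change is (infected band/actin) ÷ (same-day mock band/actin). With a blank mock lane, give band/actin alone. Until then, your current blot supports only the description "an approximately 30 kDa GSDMD fragment."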